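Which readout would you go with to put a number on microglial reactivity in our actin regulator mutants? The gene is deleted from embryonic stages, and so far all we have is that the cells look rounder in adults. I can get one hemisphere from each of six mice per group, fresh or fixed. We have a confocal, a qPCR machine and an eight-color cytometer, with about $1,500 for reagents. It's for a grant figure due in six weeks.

I'd take the hemispheres fixed and measure CD68 as a percentage of Iba1+ cell volume, with P2RY12 alongside. Avoid shape as the reactivity score, because losing an actin regulator can round cells up without activating them.

- Fix overnight in 4% PFA, cryoprotect in 30% sucrose and cut 40 µm sections.
- Stain all twelve mice together for Iba1, CD68 and P2RY12, after a pilot on spare sections. Three primaries and secondaries should just about fit the budget. Borrow some PU.1 antibody for the pilot to check that Iba1 still finds the mutant cells.
- Image three matched sections per mouse in one or two preselected regions, using 40x stacks, 1 µm steps and identical settings.
- Analyze blind and plot one value per mouse. Report CD68 volume per cell and cell density too, since smaller cells inflate the percentage.

Higher CD68 with lower P2RY12 would support reactivity. However, actin defects can alter lysosomes directly, and embryonic deletion can impair maturation, so I'd label it a reactive-like state. GFAP on adjacent sections adds cheap evidence of a wider tissue response.

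Flow for CD45, CD11c and MHC II is better if you mainly suspect infiltration, though mutant cells may be recovered unevenly. I wouldn't score reactivity by CD45 or CD11b, since after developmental Arp2/3 loss, reactive microglia can stay CD45 low while some lose much of their CD11b. Your mutant may differ, so inspect the whole CD11b range before gating.

Bulk qPCR for Cst7, Clec7a and Itgax is cheapest, but is confounded by microglial number. Imaging also gives you the picture for the grant, and should take about four weeks.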